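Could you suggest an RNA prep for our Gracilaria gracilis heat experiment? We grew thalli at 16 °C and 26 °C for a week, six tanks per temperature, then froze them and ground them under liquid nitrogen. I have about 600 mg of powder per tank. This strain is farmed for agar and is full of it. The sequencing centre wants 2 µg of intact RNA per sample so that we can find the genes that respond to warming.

Lyse quickly in guanidine and purify on a silica column; a standard plant RNA column kit does both. Vortex 150–200 mg of still-frozen powder in lysis buffer, spin out the debris, add ethanol to the supernatant, then bind, wash and elute. Treat with DNase.

All that agar makes CTAB/LiCl tempting, but expect it to recover a quarter as much or less, generally in poorer condition. Its strength is phenolic-rich brown seaweed, whereas Gracilaria needs its RNases stopped fast. Evidence covers few species, so first check yield and integrity on three aliquots.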